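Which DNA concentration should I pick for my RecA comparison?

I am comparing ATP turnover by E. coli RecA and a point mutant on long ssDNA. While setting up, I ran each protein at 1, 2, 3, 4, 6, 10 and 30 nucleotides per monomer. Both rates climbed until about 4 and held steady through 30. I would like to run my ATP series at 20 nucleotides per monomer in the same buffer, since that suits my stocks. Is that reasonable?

Both of your curves stay level after their initial climb, and you sampled low enough ratios to have caught a hump. Generous DNA causes trouble when activity crests and then drops, as with human RAD51, where it can erase the gap between wild type and a slower mutant. Neither of your proteins drops, so 20 nucleotides per monomer gives full activation of each. Go ahead with that amount, vary ATP, fit v = kcat[E][ATP]/(Km + [ATP]) with [E] as the monomer concentration, and compare the constants as usual.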